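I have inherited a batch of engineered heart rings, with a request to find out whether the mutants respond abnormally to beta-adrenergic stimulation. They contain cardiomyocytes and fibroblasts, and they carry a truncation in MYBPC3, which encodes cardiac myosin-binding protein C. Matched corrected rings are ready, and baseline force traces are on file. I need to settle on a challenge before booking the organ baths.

Would a bath agonist miss anything here? It can when the affected gene also acts in sympathetic neurons, as KCNH2 does. Hyperactive nerves may then provoke irregularity that isoprenaline never reveals, and I would need to attach mutant sympathetic organoids.

But MYBPC3 encodes a cardiac sarcomere protein, so the defect sits in the muscle, whose receptors isoprenaline reaches directly. The ordinary challenge fits. I will record a fresh baseline, add 1 µM isoprenaline, and compare changes in force, rate and interval variability between genotypes, with vehicle controls alongside.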